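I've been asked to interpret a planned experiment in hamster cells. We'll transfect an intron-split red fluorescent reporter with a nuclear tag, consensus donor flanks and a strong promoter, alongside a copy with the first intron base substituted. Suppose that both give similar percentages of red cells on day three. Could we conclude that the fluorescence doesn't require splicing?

That conclusion treats one small alteration as complete removal of a function. But crippled things often work a little, and in large numbers a little can be enough. Yeast overproducing a toxic enzyme can stop growing even when its active site is mutated, probably because slight activity survives, and catalysis then looks irrelevant.

Our equivalent is a weakened donor on many plasmid copies. Even inefficient splicing might carry cells over the gate, and I'd be discarding a sound reporter as splicing-independent.

So we couldn't conclude that. In transfected GFP reporters in human and mouse cells, either single donor substitution leaves many cells fluorescent if the flanks are consensus. Darkness takes two hits, meaning both donor bases or one plus a flank. For our reporter and cells this is only a suspicion, so I'll add a mutant with both bases changed, include a transfection marker, compare intensities, and sequence the RT-PCR products. If leftover splicing is responsible, the single mutant should contain spliced message and the double mutant should fall to background.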